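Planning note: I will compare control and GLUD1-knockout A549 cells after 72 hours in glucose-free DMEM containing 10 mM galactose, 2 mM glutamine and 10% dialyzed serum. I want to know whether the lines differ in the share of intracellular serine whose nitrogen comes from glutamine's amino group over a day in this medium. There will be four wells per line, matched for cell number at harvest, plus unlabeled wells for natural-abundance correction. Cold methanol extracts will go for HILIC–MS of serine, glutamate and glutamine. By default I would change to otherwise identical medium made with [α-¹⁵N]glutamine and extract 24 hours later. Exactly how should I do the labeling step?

Your endpoint is the labeled share of serine after a day in a defined medium, so the labeling step should give both lines the same tracer and surroundings for that day.

A full change replenishes nutrients and removes secreted metabolites, which could matter after 72 hours on galactose. The alternative is to spike tracer into the spent medium, but the lines may have consumed different amounts of glutamine and serine, leaving them with different tracer enrichments and different unlabeled pools. Replacement avoids that and matches the condition you are asking about.

Standard DMEM contains 0.4 mM each of serine and glycine, and galactose supplies little glycolytic carbon for serine synthesis, so labeling may be low. That dilution is part of the share you want to measure, however, and omitting serine would answer a different question. Your unlabeled wells provide the baseline, roughly 4% M+1 at unit resolution, against which to judge a small signal.

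Serine need not reach isotopic steady state, because you have specified a one-day window and are not calculating a flux. Nor does nitrogen scrambling undermine the result. The amino nitrogen stays on glutamate after glutaminase and reaches serine through phosphoserine aminotransferase, and any that detours through ammonia or another amino acid still originated in that position. Your glutamate measurement will show whether a difference between lines arises upstream of serine.

Dialyzed serum contributes little unlabeled glutamine, the intracellular pool turns over quickly relative to 24 hours, and a fresh 2 mM supply should last a day at ordinary densities and volumes. You are also measuring its enrichment directly.

I see no risk here that warrants changing your default. At 72 hours, aspirate fully, add equal volumes of prewarmed, otherwise identical medium containing 2 mM [α-¹⁵N]glutamine, and give the unlabeled wells the same change with ordinary glutamine. After 24 hours, rinse quickly and extract in cold methanol as usual.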